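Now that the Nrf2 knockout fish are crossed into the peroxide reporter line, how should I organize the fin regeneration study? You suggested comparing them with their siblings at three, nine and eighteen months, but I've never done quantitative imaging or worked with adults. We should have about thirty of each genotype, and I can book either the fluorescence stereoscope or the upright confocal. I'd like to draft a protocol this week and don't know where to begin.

Begin with a pilot on four to six spare adults, using the stereoscope, which is quicker and fits the whole fin. Check in each genotype that the reporter is still expressed in adult fins and responds to about 1 mM peroxide. Use the confocal if the signal is dim, you need cellular detail, or the stereoscope lacks filters for both channels of a ratiometric sensor.

1. Allocate about ten fish per genotype to each age, so that aging isn't confounded with repeated amputation. Put any spares in the oldest group, balance the sexes and code the fish for blinding. Confirm that your animal approval covers the procedures and analgesia.

2. Have facility staff teach you anesthesia, typically with 160 mg/L buffered tricaine. Lay each fish on wet agarose, spread the tail and finish within five minutes, then watch it recover in system water.

3. Image the intact fin, then remove about half with one scalpel cut perpendicular to the rays. House the fish individually at 28°C, since temperature strongly affects regrowth.

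4. Image peroxide at roughly 1, 6 and 24 hours, and regrowth at 3, 7 and 14 days. Use the pilot to drop uninformative sessions, and alternate genotypes within each one.

5. Fix the zoom, illumination, exposure and gain, leaving room below saturation, and save raw files. Include a reporter-negative fish at each age for autofluorescence, and a fluorescent reference slide to track instrument drift.

6. Repeat the peroxide test on fresh fin offcuts from each genotype at every age. Long-term loss of antioxidant defenses may disable a redox sensor, which could pass for low peroxide, though your line may be unaffected. Compare signals only where all groups are visible and responsive, and report dark fins as unmeasurable, with counts per genotype. Fix the other offcuts for 4-hydroxynonenal staining, a sensor-independent measure of baseline oxidative damage.

7. In Fiji, subtract background from each channel and measure a 200 µm strip at the wound edge, plus an uninjured region. Use the channel ratio, or wound relative to uninjured intensity for a single-channel sensor. Average regrowth over the same three rays, normalized to the length removed.

8. Treat each fish as one replicate in a mixed model, and choose a primary outcome now, such as day-seven regrowth. Ten per group will only detect fairly large effects.

Genotype by skin swab if you can, because a tail clip is itself an amputation. If they're already clipped, allow at least four weeks.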